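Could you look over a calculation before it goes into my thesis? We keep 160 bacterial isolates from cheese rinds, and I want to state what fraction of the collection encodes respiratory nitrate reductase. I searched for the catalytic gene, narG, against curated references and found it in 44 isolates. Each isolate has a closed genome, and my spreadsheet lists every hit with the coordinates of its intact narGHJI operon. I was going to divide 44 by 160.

Go ahead and report 27.5%. A single catalytic gene becomes unreliable when it is counted from short metagenomic reads, because fragments of other proteins can match it and inflate the total severalfold. In that setting, you would count at least three required genes and check that they agree in abundance, taxonomy and trend. Your hits are whole genes in closed genomes, each already sitting beside its partners, so there are no ambiguous fragments. Write that 44 of 160 isolates encode the enzyme, and describe this as genetic potential.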